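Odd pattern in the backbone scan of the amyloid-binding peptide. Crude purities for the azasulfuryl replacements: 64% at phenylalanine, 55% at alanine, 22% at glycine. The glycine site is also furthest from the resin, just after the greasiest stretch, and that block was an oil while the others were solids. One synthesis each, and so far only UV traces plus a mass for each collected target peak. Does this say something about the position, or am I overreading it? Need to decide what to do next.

You're probably overreading the position. Block chemistry, block quality and the hydrophobic stretch all change with it, and with one synthesis each, 64% versus 55% may be noise. The 22% deserves following up, but says nothing yet about that site's role in folding or binding.

My first suspect is azasulfurylglycine itself, which has a sulfonyl-bound hydrazide NH where the others carry a side chain. If it sits unprotected in the middle of a tripeptide acid, the block can break on activation and attach only its N-terminal residue. The extent may vary with sequence, so confirm by mass. Next is aggregation, making coupling after the greasy stretch incomplete. Third is the oil, which could hold solvent or impurities that left you short of equivalents.

1. Start with LC-MS of the whole glycine crude, with the alanine crude for comparison. A peak below the target by 94 Da plus the block's C-terminal residue would indicate that breakage. Deletions within the greasy stretch would indicate aggregation. Chains lacking the whole block, or stopping just before it, would mean that coupling failed, through either poor access or poor material. Heavier products would suggest extra acylation, and pieces split at the sulfamide would suggest later breakdown. Dissolve the samples fully in DMSO first, since poor solubility can distort purity.

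2. Run proton NMR on the oil with a weighed internal standard. Below about 90% by weight, dry or repurify it and correct the charge.

3. If the block is clean and the cause still unclear, rebuild to the preceding residue and test cleave. If that is clean too, couple the oil and a solid block to separate 25 mg portions. Both failing implicates the resin-bound chain, while only the oil failing implicates the glycine block's chemistry. Judge by LC-MS, since transferring one residue also gives a negative Kaiser test.

For breakage on activation, remake the block with Alloc on the N-terminus, protecting that NH with Fmoc-OSu before freeing the acid. Couple with DIC/HOBt and cap while the Fmoc is on. Simply omitting base is no safeguard, as DIC alone can cyclize the unprotected block.

For aggregation, move to a PEG-based resin near 0.2 mmol/g and double couple in NMP. For extra acylation in later steps, use DIC/Oxyma without added base and skip capping once that NH is free. For later breakdown, compare shorter deprotections and cleavage.

Meanwhile, if the collected peak is at least 95% pure on reinjection and there's enough, it goes into the binding assay with the others. Rebuilding is only worthwhile if you need more material or more analogues at that site.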